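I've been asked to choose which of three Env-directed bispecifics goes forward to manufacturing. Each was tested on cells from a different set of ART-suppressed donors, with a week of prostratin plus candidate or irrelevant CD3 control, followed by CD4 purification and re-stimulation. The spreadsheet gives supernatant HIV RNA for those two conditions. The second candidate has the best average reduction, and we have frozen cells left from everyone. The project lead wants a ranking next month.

I should measure what prostratin alone does in each donor before ranking anything. PKC agonist pretreatment can lower the later RNA response and hide a bispecific's effect even against its matched control. A candidate could come last just because it drew more such donors.

I'll thaw cells for replicate vehicle (V), prostratin-only (A), prostratin-plus-control (C) and prostratin-plus-candidate (T) cultures, with matched bispecific doses and antiretrovirals throughout. Ideally, every donor gets all three candidates. After seven days, I'll re-stimulate equal viable CD4 numbers for three days.

Before looking at T, I'll fix a rule flagging A/V drops beyond replicate scatter. Then I'll check that C/A is near one and C is comfortably quantifiable, and calculate 100 × (1 − T/C) from medians, with a rank test.

My ranking will show everyone, pooled and split by flag. Flagged nulls are inconclusive, so a candidate with many needs more donors. Support for this grouping is limited, so nobody gets dropped. I also have to say that I'm ranking RNA reduction, which doesn't prove killing.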